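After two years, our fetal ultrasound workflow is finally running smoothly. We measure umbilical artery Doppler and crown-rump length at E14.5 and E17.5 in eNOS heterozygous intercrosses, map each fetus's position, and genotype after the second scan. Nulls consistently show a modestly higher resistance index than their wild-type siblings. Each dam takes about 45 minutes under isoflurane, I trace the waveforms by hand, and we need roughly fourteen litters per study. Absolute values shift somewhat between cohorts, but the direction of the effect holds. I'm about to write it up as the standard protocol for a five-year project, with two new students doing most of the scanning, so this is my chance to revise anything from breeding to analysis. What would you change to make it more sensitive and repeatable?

My biggest change would be to shorten and standardize anesthesia, because isoflurane and cooling alter fetal heart rate, and with it resistance index.

- Aim for 30 minutes at about 1.5% isoflurane, with warmed gel and rectal temperature near 37°C. Record scan time and heart rate for each fetus. Drop E14.5 if it adds little within or between crosses.
- Fix the sampling site, Doppler settings and a low wall filter. Average three to five cycles, and add pulsatility index, which stays informative when diastolic flow is absent.
- Replace hand tracing with automated envelope detection, validated on your archive, and analyze blind.
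- Pilot concurrent wild-type × wild-type matings from your colony. eNOS also acts in uterine arteries, so a het dam may shift her whole litter, which sibling comparisons would miss. If the two wild-type groups agree within a narrow confidence interval, siblings suffice. Otherwise keep both baselines, unpooled.
- Keep the intercross if wild-type siblings are essential. Otherwise, het dams crossed to null males double your nulls, provided your data support hets as controls. Backcross to fresh stock every five to ten generations.
- Use short mating windows and first pregnancies at a fixed age. Confirm maps at dissection, exclude ambiguous fetuses, and record sex, litter size and fetal and placental weights.
- Prespecify one primary endpoint, analyze ages separately, model litter as a random effect, and recalculate litter numbers from your own variance. Comparing within litters absorbs most cohort drift. Between crosses, the dam is the replicate.

Before freezing the protocol, pilot the changes and have both students scan the same fetuses in about five dams. Set agreement limits against your genotype effect, and recheck twice a year.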